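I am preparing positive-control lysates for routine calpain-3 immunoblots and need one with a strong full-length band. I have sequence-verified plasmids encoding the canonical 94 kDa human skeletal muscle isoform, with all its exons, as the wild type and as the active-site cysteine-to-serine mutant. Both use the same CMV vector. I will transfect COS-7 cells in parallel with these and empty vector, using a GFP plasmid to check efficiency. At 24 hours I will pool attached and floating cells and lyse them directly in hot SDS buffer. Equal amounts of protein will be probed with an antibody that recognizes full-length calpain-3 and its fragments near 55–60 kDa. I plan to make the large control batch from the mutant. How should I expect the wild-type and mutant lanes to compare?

Calpain-3 is unusually quick to digest itself. The full muscle isoform contains the insertion sequences IS1 and IS2, which underlie that instability, and it autolyzes without any deliberate calcium stimulus. Splice variants lacking these regions can be more stable, but your constructs contain every exon. COS-7 cells also lack the sarcomeric setting, including titin, that helps restrain the enzyme in muscle. Much of the wild-type protein should therefore be cleaved during the 24 hours of expression.

Hot SDS will stop proteolysis at harvest, but it cannot restore protein already cut inside the cells. Replacing the catalytic cysteine with serine prevents that cleavage from the start. Could something else cut the mutant? COS-7 cells have their own calpains and other proteases, so minor fragments are possible, but these are unlikely to rival the missing autolysis. You are also expressing the constructs separately, so the mutant never encounters the wild-type enzyme.

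Unequal expression is an unlikely source of confusion, given the shared vector, verified sequences and GFP check. Active protease might cause some cells to detach, but pooling the floating cells keeps them in the sample. The single substitution should not noticeably change migration or recognition by your antibody. Because that antibody also detects the fragments, it should help you distinguish cleavage from failed expression, while the empty-vector lane will identify background bands. The fragments may themselves be degraded, so their signal need not make up for all the missing full-length protein.

I would expect a strong 94 kDa band with little fragment signal in the mutant lane. The wild-type lane should have a much weaker, possibly undetectable, 94 kDa band, with much of its remaining signal near 55 to 60 kDa. I am confident of that direction, though less sure how much intact wild type will survive. A positive control for the full-length band has no need of catalytic activity, so go ahead and make the large batch from the mutant.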